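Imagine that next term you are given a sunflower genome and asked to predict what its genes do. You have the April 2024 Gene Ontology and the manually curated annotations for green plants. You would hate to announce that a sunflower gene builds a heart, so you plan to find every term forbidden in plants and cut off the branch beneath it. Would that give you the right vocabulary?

Look at what hangs from those branches before you cut. Epidermis development is forbidden in green plants in this release. Underneath it is epidermal cell fate specification, which curators have assigned to Arabidopsis root genes. Your cut erases those annotations, and your predictor can never offer that term for a sunflower gene. You won't get an error message.

So write out the terms you would lose, both with and without "regulates" links, and find which of them appear in curated plant annotations. If there are only a few, go to the papers. Does a plant term fit? Move the annotation. Is the biology sound as it stands? Keep the term. Is there no support? Drop the annotation. Now cut the rest.

If many valid annotations are caught, work from the bottom: take curated plant terms and plant-only terms, and add every ancestor. You keep about a quarter of the ontology, but you acquire circulatory system development and miss seed dehydration. That route hasn't been shown to be better, so start with the overlap and let it choose your route.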